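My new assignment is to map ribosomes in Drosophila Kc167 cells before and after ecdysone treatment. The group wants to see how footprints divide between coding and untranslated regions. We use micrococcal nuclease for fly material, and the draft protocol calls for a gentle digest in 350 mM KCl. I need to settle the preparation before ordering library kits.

The nuclease makes sense, because RNase I suits fly ribosomes poorly. The buffer needs more thought. Kc167 cells give abundant 3′UTR reads at high salt, so I cannot count on salt to remove signal unrelated to translation.

The dependence on conditions is established in human U2OS cells with a sucrose cushion. There, mild digestion at 350 mM gives up to about a fifth of mRNA reads in 3′UTRs, and either 100 mM salt or heavier digestion gives less. I am working in another species, and labs disagree in their results, so I need my own comparison.

Before lysis, I will split cells into 100 mM mild, 350 mM mild and 350 mM heavy conditions. Mild will be 100 U for 40 minutes and heavy 600 U for 2.5 hours, at room temperature in under 1 ml. All get identical ribosome isolation and duplicate sequencing.

I will take whichever change lowers the share by more than the duplicates vary, then hold salt, detergent and digestion constant across treated and untreated cells.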